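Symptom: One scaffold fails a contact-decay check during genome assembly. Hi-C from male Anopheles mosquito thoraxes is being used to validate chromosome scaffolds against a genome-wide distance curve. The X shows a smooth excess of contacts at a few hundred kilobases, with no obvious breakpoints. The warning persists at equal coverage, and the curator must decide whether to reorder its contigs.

Likely cause: Mosquito homologs pair somatically, but the male X lacks a matching partner. Beyond losing inter-homolog reads, it may become more flexible and make relatively more distant contacts, which depth correction cannot undo.

Action: Do not reorder on slope alone. Judge joins against the X's own curve, and map female Hi-C to the same scaffold, where a true misjoin should persist. Before blaming chromatin activity, simulate tethered and separated copies with identical states, letting each refold, and compare slopes. This explanation comes from one Drosophila model, so check that inactive regions also flatten.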